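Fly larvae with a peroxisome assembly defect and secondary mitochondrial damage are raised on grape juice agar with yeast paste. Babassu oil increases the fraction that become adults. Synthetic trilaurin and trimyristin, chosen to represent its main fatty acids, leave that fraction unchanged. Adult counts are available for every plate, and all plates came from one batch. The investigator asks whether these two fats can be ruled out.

Consider how each survival fraction arises. Juice agar often contains nipagin, an antifungal that can harm mitochondria. Let S be baseline survival and N the loss due to nipagin. Let B be a fat's net benefit and M the extra loss when fat and nipagin occur together.

Unsupplemented survival is S − N, and supplemented survival is S − N + B − M. Their difference is B − M. Sharing one agar therefore cancels N but leaves M, which can be as large as B. The oil's success cannot exclude this, because a mildly toxic synthetic preparation may have a much larger M.

Omitting nipagin reveals B. If your recipe includes it, pour fresh agar both ways and test plain paste, each fat and oil at unchanged doses. Include healthy larvae throughout to detect toxicity. Begin with five plates of 25 first instars per condition, noting microbial growth.

Estimate M as the gain over plain paste without nipagin minus the gain with it, using plates as replicates for its confidence interval. Support for such masking comes from just one mutant. If the fats still fail, examine purity, dose, uptake and combinations.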